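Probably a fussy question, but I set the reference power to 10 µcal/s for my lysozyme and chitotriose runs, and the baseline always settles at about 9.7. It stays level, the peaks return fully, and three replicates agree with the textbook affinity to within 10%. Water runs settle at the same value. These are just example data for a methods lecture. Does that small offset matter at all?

No, it doesn't matter. The baseline normally settles a little away from the requested reference power because the two cells are never perfectly matched and stirring adds some heat. Within about 1 µcal/s of the setting is the usual rule of thumb, so 9.7 is comfortably normal.

Each peak is integrated relative to the baseline around it, so a constant offset drops out and has no effect on the fitted affinity, enthalpy or stoichiometry. Your level baseline, matching water runs and consistent replicates all point to a healthy instrument.

Use the data as they are. If you show the raw trace in the lecture, it's a handy way to explain that the heat comes from the area of each peak, wherever the baseline sits.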